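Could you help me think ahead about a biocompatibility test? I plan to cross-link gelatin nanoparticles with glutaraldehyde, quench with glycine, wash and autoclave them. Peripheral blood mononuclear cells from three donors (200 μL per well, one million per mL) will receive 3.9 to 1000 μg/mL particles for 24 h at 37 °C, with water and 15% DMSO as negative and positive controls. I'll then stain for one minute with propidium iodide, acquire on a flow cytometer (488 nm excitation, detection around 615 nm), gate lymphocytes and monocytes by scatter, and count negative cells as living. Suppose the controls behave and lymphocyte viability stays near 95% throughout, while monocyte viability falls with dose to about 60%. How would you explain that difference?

Monocytes engulf particles far more readily than lymphocytes do, so selective toxicity is plausible. However, glutaraldehyde-cross-linked gelatin is itself fluorescent, with broad emission that reaches your propidium iodide (PI) channel under 488 nm excitation. Glycine caps free aldehydes but leaves the fluorescent cross-links in place.

Could that signal be large enough to matter? Your top dose supplies about 1 ng of particles per cell, and monocytes have 24 hours to accumulate them. Dead cells usually stain very brightly, but a loaded living monocyte only needs to cross your negative threshold to be counted as dead. This would increase with dose and spare lymphocytes, matching your result. Neither control contains particles, so neither would reveal it.

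Run particle-treated cells without PI at each dose, using the same gates. If a similar fraction appears positive, fluorescence explains the decline, whereas an additional bright population after adding PI indicates real death.

The difference probably reflects particle uptake by monocytes, but until you run that control, you cannot conclude that 40% have died.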